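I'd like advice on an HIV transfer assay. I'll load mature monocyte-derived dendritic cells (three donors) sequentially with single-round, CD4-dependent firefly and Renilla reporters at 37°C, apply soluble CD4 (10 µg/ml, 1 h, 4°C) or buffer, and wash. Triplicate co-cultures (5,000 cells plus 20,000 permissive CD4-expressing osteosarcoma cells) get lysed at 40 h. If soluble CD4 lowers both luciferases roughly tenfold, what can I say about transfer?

Luciferase infectivity assays were developed with free virus and permissive cell lines, and rely on the intended targets being the only substantial source of signal. Here the dendritic cells are lysed too, so their own infection could contribute. However, mature dendritic cells strongly restrict HIV, including through SAMHD1, and are outnumbered fourfold by permissive targets. Their contribution should be small. Moreover, soluble CD4 arrives after loading and cannot reverse completed entry, so such infection would mainly add a resistant background. Loaded dendritic cells cultured alone would measure it.

Neutralisation likewise assumes that the inhibitor can reach the virus and acts only there. Dendritic cells hold virus in deep membrane pockets, but at 4°C trafficking is essentially stopped, so soluble CD4 reaches only virus continuous with the medium. Poor access or reversal after washing would understate that fraction. Carryover could overstate it by neutralising virus released later, but a few washes should reduce free inhibitor roughly a thousandfold or more, making a tenfold effect unlikely.

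The supported conclusion is that roughly 90% of transferred infectivity comes from virus accessible to soluble CD4 at the time of treatment. Since both reporters fall similarly, this holds for the earlier load as well as the later one, with no sign that the earlier virus gained protection over that interval. Accessible virus includes that in surface-connected pockets as well as on the exposed surface. The remaining 10% need not represent sealed compartments, since incomplete neutralisation or background could account for it.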